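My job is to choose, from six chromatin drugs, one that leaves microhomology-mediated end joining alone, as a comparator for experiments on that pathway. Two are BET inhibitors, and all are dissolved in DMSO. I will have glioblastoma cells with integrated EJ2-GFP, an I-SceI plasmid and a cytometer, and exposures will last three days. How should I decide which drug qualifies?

I would be selecting for an unchanged signal, from a reporter that is itself exposed to each treatment. When a treatment touches both a process and its gauge, the effects can cancel. I remember that blue light raises peroxide in yeast while bleaching the red sensor that peroxide should brighten. The trace can sit flat and then sink although peroxide is climbing.

For me, cancellation would mean fewer repaired I-SceI cuts, offset by green cells of some other origin. The BET inhibitor birabresib produces such cells in this reporter line without any nuclease, though why is unresolved. I can't assume my six do likewise, but any that did could become my supposedly inert comparator while strongly inhibiting repair.

So every drug, and DMSO, gets wells with and without I-SceI, at the working dose for the full three days. I'll look at the nuclease-free wells first. Drugs that leave them alone can be judged in the usual way. Any that raise them appreciably stay unclassified until I remeasure with pre-cut, non-replicating plasmids. That means two hours of pretreatment, a reading at 24 hours, intact plasmids alongside for each drug, and confirmation that the cell cycle hasn't shifted.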